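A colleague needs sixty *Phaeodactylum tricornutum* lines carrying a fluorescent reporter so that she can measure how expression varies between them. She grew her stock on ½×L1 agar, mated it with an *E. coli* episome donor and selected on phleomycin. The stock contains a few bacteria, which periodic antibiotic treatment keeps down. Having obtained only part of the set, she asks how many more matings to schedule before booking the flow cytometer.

Her schedule depends on the yield per mating, which she should raise before scaling up. Diatoms grown with 5% LB give roughly double the harvest, and an equal number of them gives about twice as many exconjugants. Simply repeating her procedure forfeits both gains. Her sparse bacteria are no reason to withhold LB.

She should autoclave 10 g agar in 450 mL water, cool it to 50°C, and add 500 mL sterile L1 and 50 mL LB. After four days on this agar at 18°C under lights, she should check the cells microscopically for bacterial overgrowth, adjust them to 5 × 10⁸ per mL and mate on the same medium.

Because she wants independent lines, she should consider one day of recovery. Two days gives about three times the colonies, but some may be siblings.

The LB benefit rests on limited evidence from one strain, so her next round should confirm the yield. She can then divide the number of lines still needed by the verified lines per mating and round up.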